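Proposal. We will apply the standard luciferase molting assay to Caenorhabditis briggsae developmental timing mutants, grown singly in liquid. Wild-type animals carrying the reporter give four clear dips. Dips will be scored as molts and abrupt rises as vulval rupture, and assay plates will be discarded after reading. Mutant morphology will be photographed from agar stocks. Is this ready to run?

Review. The clear wild-type dips dispose of the obvious concern, that the reporter might not work in this species.

However, the signal and its anatomical explanation will come from differently reared animals. If a defect depends on the environment, inspecting specimens raised elsewhere cannot reveal it. Your agar photographs could therefore show sound heads while a head defect in the wells is entered as rupture, with one molt uncounted.

In C. elegans lin-28; lin-46 mutants, a steep rise replacing a dip can mark failure to shed the pharyngeal cuticle, although the strain looks normal on agar. The reason for the rise is unknown, and for C. briggsae this is only a suspicion.

Please add a check before starting. Stop a pilot after any such rises, and recover the animals, matched to their traces, along with normally dipping siblings. Inspect head and vulva by DIC. Rupture should show tissue extruded at the vulva, while failed shedding should leave old cuticle attached through the mouth plug. Score the rises only after that inspection.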